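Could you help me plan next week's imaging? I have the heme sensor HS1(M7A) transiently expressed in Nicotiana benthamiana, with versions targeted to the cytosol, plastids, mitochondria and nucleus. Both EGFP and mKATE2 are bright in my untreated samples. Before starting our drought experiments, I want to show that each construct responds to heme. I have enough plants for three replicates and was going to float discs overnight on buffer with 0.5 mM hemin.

I would build the test around the leaf's own heme synthesis. Hemin baths without surfactant can leave even the cytosolic ratio unchanged, probably through poor uptake, so you might discard working constructs.

Take discs from leaves of equal age. To raise heme, float one set on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA), a heme precursor, in 20 mM Tris, pH 7.4, for about 24 hours in darkness. To lower it, give another set 0, 125, 250 and 500 µM gabaculine, which inhibits ALA synthesis, for 24 hours.

For each region, divide summed EGFP by summed mKATE2 and compare with that construct's mock. Heme quenches EGFP, so ALA should lower the ratio and gabaculine should raise it in the cytosol, plastids and mitochondria. Nuclei barely respond, so leave them out of the validation. Trust a construct that moves both ways and whose baseline is independent of expression level.

Experience differs between labs, so keep your hemin dish as a check. If only ALA works, suspect hemin delivery.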